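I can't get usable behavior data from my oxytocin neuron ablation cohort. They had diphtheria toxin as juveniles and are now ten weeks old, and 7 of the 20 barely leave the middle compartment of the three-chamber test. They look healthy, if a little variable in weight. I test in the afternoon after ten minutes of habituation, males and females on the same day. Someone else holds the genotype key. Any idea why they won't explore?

My best bet is that the test conditions are suppressing exploration, although the ablation could contribute. I'd work through it in this order.

1. Check the videos for freezing or hugging corners, which suggests anxiety. Handle the mice for several days, allow an hour in the room, and use even lighting around 20 lux. Habituate with the doors open if you don't already.
2. If they settle down and doze, afternoon sleepiness is likelier. Test an hour or two into the dark phase.
3. See whether the seven cluster by sex, cage or running order, which could implicate odors or disturbance. Run the sexes on separate days, cleaning and drying between mice.
4. Ask the key holder whether the seven cluster by genotype or weight, keeping you blind to identities. Write down your exclusion rule first, such as failing to enter both sides during habituation. If they're mostly ablated, this may be a phenotype that exclusion would hide.

A ten-minute open field will help separate low locomotion from anxiety. Then retest all 20 after a week or two with new stimulus mice, and report both runs. If some still won't cross, score home-cage interaction with a same-sex juvenile, which needs no exploring.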